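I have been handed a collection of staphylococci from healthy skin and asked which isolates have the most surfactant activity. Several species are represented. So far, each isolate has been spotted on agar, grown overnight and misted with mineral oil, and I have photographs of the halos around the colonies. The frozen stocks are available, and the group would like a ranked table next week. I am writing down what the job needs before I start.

A table sorted by halo width could put the wrong isolate first. To make a wide halo, a surfactant has to travel, and these species make different phenol-soluble modulins. Poorly soluble ones apparently stay near the colony, so a modest halo could hide my most active extract. That explanation is unconfirmed, and nobody knows how often the order changes. I therefore need to give every isolate a second test that requires no movement across agar.

1. I will spot 5 µL of each culture on parallel plates of 1.5% tryptic soy agar, using at least three independent cultures per isolate. Both sets will grow for the same time, 18–24 hours at 37°C.
2. I will mist one set, photograph it immediately, and measure from colony edge to halo edge.
3. I will scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds. If colony sizes differ, I will match optical densities.
4. I will place 20 µL on flat Parafilm, photograph after one minute, and measure the diameter. Wider means more active. My controls will be water, 1% SDS and a nonproducer extract.
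5. I will calculate relative spreading as (sample − water) / (SDS − water), separating any extracts that plateau with twofold dilutions.
6. I will rank each assay separately, treat differences within replicate error as ties, and plot spreading against halo width. Where they disagree, I will retest and report both values without averaging.

The scaling and ranking rules are sensible but unvalidated. My table will show drop rank for activity recoverable from the colony and halo rank for reach, with "inactive" reserved for isolates negative in both. I should also note that neither assay measures peptide concentration, and that water may leave some very hydrophobic peptides behind.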